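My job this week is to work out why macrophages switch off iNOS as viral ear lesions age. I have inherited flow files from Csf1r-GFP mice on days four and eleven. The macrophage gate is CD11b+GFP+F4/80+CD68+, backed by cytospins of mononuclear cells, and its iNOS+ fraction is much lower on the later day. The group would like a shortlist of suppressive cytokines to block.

A quick shortlist could end up explaining a switch that never happened. The iNOS+ fraction will also fall if other cells crowd into the gate. In infected skin, Ly6G+ cells can carry Csf1r-GFP, F4/80 and CD68 and look mononuclear, although they are probably not monocyte-derived. They can be scarce early and dominant after the first week, while iNOS comes mainly from Ly6G− monocytes. Our two dates could straddle that change, so above all I need Ly6G in the panel.

1. I will repeat the staining with Ly6C and Ly6G on days four, seven and eleven. I will use clone 1A8, since RB6-8C5 recognizes both antigens.
2. I will gate live CD11b+ singlets and exclude CD19+, CD90+ and NK1.1+ events. Doublets could fake a mixed phenotype.
3. I will separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells first, then read GFP, F4/80, CD68 and iNOS in each against fluorescence-minus-one controls.
4. I will take 100% minus the Ly6G+ percentage as a ceiling on the monocyte/macrophage share, because dendritic cells and eosinophils may remain. I will also record cells per ear.
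5. I will check doubtful populations in separate CX3CR1-GFP mice, as two GFP reporters cannot be told apart. Absent expression would make monocyte origin unlikely. Surface CD115 is no substitute, because it can be undetectable in digested inflamed skin.

If iNOS falls within the Ly6G− monocytes themselves, the cytokine search is justified. If it holds steady while Ly6G+ cells accumulate, the drop reflects dilution. Both could be happening.

This full pattern has been described in only one viral skin model, so I will let our own counts decide. If Ly6G+ cells are rare throughout, the old gate stands. Meanwhile, I will label the inherited plots "CD11b+ myeloid cells expressing the Csf1r reporter, F4/80 and CD68."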